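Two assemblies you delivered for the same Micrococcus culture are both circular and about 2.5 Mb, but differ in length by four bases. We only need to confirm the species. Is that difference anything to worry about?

No, four bases in 2.5 Mb will have no effect on the species identification, and you can use either assembly. Differences this small usually come from a few single-base runs being counted slightly differently, or from how the ends were joined when the circle was closed. If one is marked as the final or polished version, keep that one and note the file name in your records.

To confirm the species, compare the whole genome with those of the Micrococcus type strains. The easiest route is to upload the FASTA file to TYGS, the free Type Strain Genome Server, which picks the closest relatives for you. A digital DNA-DNA hybridisation value of at least 70%, using formula d4, supports membership of the same species. If you prefer to work locally, FastANI or skani will give you average nucleotide identity, where the equivalent boundary is about 95 to 96%, with most of the genome aligning.

I wouldn't rely on 16S alone, because closely related Micrococcus species are nearly identical in that gene, or on the top hit from a general BLAST search, because some deposited genomes are mislabelled. If two species names both pass the threshold, look them up in LPSN, the list of prokaryotic names, since several former species have been merged into Micrococcus luteus. If none passes, report the isolate as Micrococcus sp. and give the closest type strain with its score.

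Should you open the two files side by side, they may look quite different, simply because a circular chromosome can be written from any starting point and on either strand. That won't affect the result either, and you don't need any more sequencing or polishing.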